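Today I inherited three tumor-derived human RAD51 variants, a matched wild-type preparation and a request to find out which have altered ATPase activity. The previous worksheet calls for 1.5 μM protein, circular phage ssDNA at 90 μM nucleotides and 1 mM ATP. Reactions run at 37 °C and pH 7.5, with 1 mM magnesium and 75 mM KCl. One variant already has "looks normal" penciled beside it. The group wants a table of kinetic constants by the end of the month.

First I must bring the DNA down to about 3 nucleotides per protomer and titrate around that ratio for every protein. For me, that means 4.5 μM nucleotides, whereas the worksheet uses twenty times as much. Extra DNA sounds like insurance that everything is bound, but wild-type activity peaks and then falls. Variants need not fall equally, so one with nearly twofold lower turnover could earn that penciled note. Shorter filaments might explain the decline, although its cause is unsettled.

1. I will hold protein at 1.5 μM and ATP at 1 mM, and measure steady-state rates with 0, 1.5, 3, 4.5, 6, 9, 15 and 45 μM nucleotides.

2. I will compare where the curves peak and how high. A lower peak at the wild-type ratio, with no rescue by more DNA, argues against weak binding. A peak displaced toward more DNA suggests a binding or assembly problem. For such a variant, I will recheck concentrations, test binding independently and report the entire curve.

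3. I will examine the zero- and low-DNA points. A variant could hydrolyze faster without DNA yet reach a lower maximum, so my table needs absolute rates beside fold stimulation.

4. At the shared optimum, I will vary ATP from 5 μM to 1 mM in triplicate and fit v = kcat[E][ATP]/(Km + [ATP]), with [E] = 1.5 μM protomers. Using only saturating ATP could hide a severalfold change in Km.

5. Before labeling anything normal, I will confirm that wild type was near its own peak. The evidence for masking is limited, so my curves must decide whether it affects these variants. If I disagree with earlier results, I will compare DNA-to-protein ratios first.

6. I will schedule strand exchange separately, since a slow ATPase can still be proficient at it.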